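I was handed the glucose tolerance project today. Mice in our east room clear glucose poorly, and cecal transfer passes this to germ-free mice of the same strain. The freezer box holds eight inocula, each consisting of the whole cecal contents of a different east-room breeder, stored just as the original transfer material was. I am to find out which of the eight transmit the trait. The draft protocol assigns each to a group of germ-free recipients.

Could these recipients hide a positive? That happens with single isolates, which may need partners missing from germ-free or unaffected mice even when whole contents work. For isolates, I would use east-room mice whose trait an antibiotic had abolished, alongside untreated and antibiotic-only controls.

But each of my tubes holds an entire community, so any partners travel with it. Germ-free recipients are appropriate, and I will follow the draft. I will house the groups separately and compare their glucose curves with those of recipients given cecal contents from unaffected donors.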